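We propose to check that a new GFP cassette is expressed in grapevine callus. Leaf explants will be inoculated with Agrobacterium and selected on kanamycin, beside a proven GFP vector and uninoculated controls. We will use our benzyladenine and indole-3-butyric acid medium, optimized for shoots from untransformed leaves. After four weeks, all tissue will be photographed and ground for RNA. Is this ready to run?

Review: A recipe tuned on untreated tissue is being applied to treated tissue, where its performance may not hold. In grapevine, for reasons still unknown, such a medium can fail to give any transgenic shoots, and a project needing plants may have to re-screen auxins under selection.

That failure matters only when the answer depends on shoots. Fluorescent tissue can persist on a medium that never produces them, and this experiment ends with harvested callus. Even complete failure of shoot formation would leave the question of expression answerable, with the proven vector confirming that delivery worked. Proceed on the existing medium and harvest at four weeks.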